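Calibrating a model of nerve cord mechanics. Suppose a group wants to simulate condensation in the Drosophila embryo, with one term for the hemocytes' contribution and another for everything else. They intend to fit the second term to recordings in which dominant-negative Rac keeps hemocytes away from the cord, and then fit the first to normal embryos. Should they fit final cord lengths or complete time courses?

The choice of embryos matters more than the choice of fit. Both options assume that the Rac recordings show how a cord behaves without hemocytes. Those embryos still contain the cells, packed into the head and concentrating collagen IV there. Shortening can almost stop, although it continues at a reduced level in embryos that have no hemocytes. Either fit could therefore make the second term too small and the hemocyte term too large, and the predictions would inherit that error.

The group should first obtain srp^AS embryos and verify that hemocytes are missing from both head and cord. They should record about ten of these beside equal numbers of age-matched normal and Rac embryos, noting cell position, shortening and any gut herniation or cord deformation. The Rac recordings can stand in for removal only if the two agree on the quantity being fitted.

Removal may have biases of its own, and the resulting term represents all hemocyte functions together. With that stated, the group should fit complete time courses, which preserve rate information, and take the baseline from the hemocyte-free embryos.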